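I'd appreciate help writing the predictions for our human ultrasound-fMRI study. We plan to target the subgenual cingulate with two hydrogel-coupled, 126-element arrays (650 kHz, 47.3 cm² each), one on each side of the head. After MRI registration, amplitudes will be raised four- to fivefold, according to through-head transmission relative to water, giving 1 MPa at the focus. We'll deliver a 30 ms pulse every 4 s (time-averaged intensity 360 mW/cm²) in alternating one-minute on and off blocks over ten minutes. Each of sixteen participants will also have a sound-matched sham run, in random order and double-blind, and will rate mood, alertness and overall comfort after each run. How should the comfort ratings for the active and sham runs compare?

Let's work out what a participant could feel. Raising the amplitude four- to fivefold means 16 to 25 times the power, much of it reflected or absorbed at the skull, so scalp warming is our first candidate.

A pressure of 1 MPa corresponds to about 33 W/cm² during a pulse. With a focal cross-section of roughly half a square centimetre, we need around 15 W in water, or a few hundred watts after compensation. But we spread that over 95 cm² and transmit only 0.75% of the time, which gives roughly 20 to 40 mW/cm² at the scalp during on blocks. Five minutes of those blocks delivers about 10 J/cm². Allowing for reflection, conduction and blood flow, we expect warming of around a degree or less. Discomfort would take several degrees.

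Could individual pulses be felt or heard? Surface pressure should be roughly a few tenths of a megapascal, so any tapping or tingling should be faint with good hydrogel contact. Bone-conducted clicks may differ slightly from the sham sound, but they are minor beside scanner noise. Lying still with arrays pressed against the head should dominate comfort, and both runs share that.

We should therefore predict similar comfort ratings for active and sham runs, with no systematic penalty from sonication. When writing this up, we should also check how the 360 mW/cm² was derived, since 1 MPa at this duty cycle gives about 250 mW/cm², although either value leads to the same prediction.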